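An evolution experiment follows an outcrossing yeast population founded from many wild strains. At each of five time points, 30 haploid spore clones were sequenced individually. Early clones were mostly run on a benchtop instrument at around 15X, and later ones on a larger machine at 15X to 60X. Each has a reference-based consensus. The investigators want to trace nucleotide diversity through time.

Start with the reads. Those carrying differences map less readily, so sparse coverage more often leaves variants uncalled or called as reference.

Let a fraction p of sites be variable. Suppose each clone is called with probability v at those sites and c elsewhere, with v < c. Assuming independent failures, requiring calls in n clones leaves a variable fraction

p′ = pvⁿ / [pvⁿ + (1 − p)cⁿ].

The odds that a retained site is variable thus shrink by (v/c)ⁿ. With n = 150, even a 1% disadvantage cuts them by more than three quarters. The model is simplified, but it yields three rules.

First, make n two. Divide each pair's differences by all its jointly called sites, then average within time points.

Second, bring v toward c, and reduce false reference calls, by using deep clones. Plot distance to a fixed, equally related panel against depth, and retain clones where the curve has leveled.

Third, similar depths give similar biases, which roughly cancel in ratios. For time points lacking two deep clones, divide diversity by that of equally shallow clones from one well-sampled time point, over identical regions.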